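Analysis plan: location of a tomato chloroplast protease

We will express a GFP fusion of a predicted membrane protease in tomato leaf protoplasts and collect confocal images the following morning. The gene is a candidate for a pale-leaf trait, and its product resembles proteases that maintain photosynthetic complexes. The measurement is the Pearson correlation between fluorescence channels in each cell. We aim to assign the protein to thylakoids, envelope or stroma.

The primary comparison will be between illuminated and dark cells from one transfection. Dark incubation alone could misclassify the protease, because import can proceed while thylakoid delivery stalls. Evidence for this is limited to one overexpressed Arabidopsis protein and its truncations, so we will test it in tomato.

Donors will grow on a reversed 12-hour light, 12-hour dark cycle, placing incubation in their daytime. Washed cells in W5 will be held for 12 hours at 22 °C, half at growth light intensity and half in darkness. Both arms will include a co-transfected inner envelope marker and a soluble stromal control.

We will correlate GFP with chlorophyll and the envelope marker in approximately 16 cells per arm, after spectral unmixing where available. Chlorophyll values around 0.7 will suggest thylakoids. Low values will suggest stroma unless envelope correlation is high.

If illumination shifts the fusion, but not the stromal control, onto chlorophyll, the illuminated arm will determine the assignment. If the arms agree, either may be used. Claims of insertion will require biochemical tests.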